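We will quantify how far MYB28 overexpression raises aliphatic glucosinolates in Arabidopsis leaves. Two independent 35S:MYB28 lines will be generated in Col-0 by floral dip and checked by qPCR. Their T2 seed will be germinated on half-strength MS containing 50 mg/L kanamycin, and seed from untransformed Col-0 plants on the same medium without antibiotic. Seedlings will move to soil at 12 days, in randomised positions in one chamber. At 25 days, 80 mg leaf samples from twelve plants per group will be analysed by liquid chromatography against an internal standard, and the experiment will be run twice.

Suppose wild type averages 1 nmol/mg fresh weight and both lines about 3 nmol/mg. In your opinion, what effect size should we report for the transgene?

Let's put the numbers up. We have 3 against 1 nmol/mg, an excess of 2 nmol/mg. The groups also differ in that only the transgenics spent twelve days on kanamycin, so we need to ask how much of the excess that could supply.

The plants we keep are resistant and inactivate the drug, although they may suffer a small growth check. They then spend thirteen days in soil without it. Roughly, a seedling weighs 5 to 10 mg at transfer and a rosette 100 to 200 mg at harvest, so about nine tenths or more of our tissue is made after selection. The excess in an 80 mg sample is 160 nmol. To supply that by carryover, a seedling would need something like 15 to 30 nmol/mg, many times the normal leaf level. A lingering developmental delay could plausibly shift concentrations by ten or twenty percent, but tripling them is very unlikely. Even if selection raised the proper baseline to 1.2, we would still have 2.5-fold.

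Next, we have segregation. With a single insertion locus, the resistant T2 plants are about two thirds hemizygous and one third homozygous. That may widen the spread, and our mean describes that mixture, but every selected plant carries the construct. Agreement between two independent lines also makes an insertion-site accident unlikely, and the direction fits MYB28's role as an activator of the aliphatic pathway.

We should report an approximately threefold increase in leaf aliphatic glucosinolates, from 1 to 3 nmol/mg fresh weight, or about 200% above wild type at 25 days. We would give each line's ratio with its confidence interval and state that these were kanamycin-selected T2 plants compared with unselected Col-0. An empty-vector line on kanamycin would refine the estimate, but we have no good reason to discount it.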